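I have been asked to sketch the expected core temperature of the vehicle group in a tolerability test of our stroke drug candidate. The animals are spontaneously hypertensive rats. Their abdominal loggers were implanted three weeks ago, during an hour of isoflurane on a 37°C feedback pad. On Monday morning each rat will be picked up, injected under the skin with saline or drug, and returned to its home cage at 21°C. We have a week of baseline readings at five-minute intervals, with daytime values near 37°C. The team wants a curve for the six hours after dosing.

A rat's core temperature reflects the balance between heat made and heat lost, and isoflurane disturbs both for some time after the animal wakes. Skin vessels dilate and heat production falls. A rat moved from a surgical pad to an unwarmed cage at 21°C can therefore sink to about 34.5°C roughly 45 minutes later, even on vehicle alone. Quick clearance of the gas does not prevent that, and in a stroke experiment I could not count on fever to cancel it.

Does Monday involve anything of the kind? The pad, the strain and the room all fit, but the anesthetic was given three weeks ago. These rats will be awake for their injections, and their baselines show that they hold their temperature in these cages. There is no anesthetic recovery to draw, so the ordinary prediction is the right one.

I will build it as follows.

1. I will take each rat's baseline readings for the same six clock hours as the test, so that the daily rhythm is included.
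2. I will average across days within each rat, and then across the vehicle rats. That should give a fairly level line near 37°C.
3. I will add a small, brief rise just after dosing, since handling and injection commonly warm a rat a little. I will label its size as approximate.
4. I will shade a band around the line to show the spread among animals at baseline.
5. After the test, I will subtract each rat's time-matched baseline and compare drug with saline, reporting the actual temperatures alongside the changes.

The cages can stay on their usual rack without mats. The sketch I send will show saline rats remaining near 37°C, with a short bump at injection. If the drug group drops well below them, I will read that as an effect of the drug.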